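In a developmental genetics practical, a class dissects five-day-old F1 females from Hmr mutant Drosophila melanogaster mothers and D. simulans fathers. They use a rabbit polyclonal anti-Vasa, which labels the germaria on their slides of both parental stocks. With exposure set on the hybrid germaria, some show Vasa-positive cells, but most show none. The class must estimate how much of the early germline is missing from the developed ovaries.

Question 1. When can Vasa staining make an occupied germarium from this cross appear empty, and is that a concern here?

Answer. It happens when the antibody sees only melanogaster Vasa, as the DSHB rat monoclonal does. Limited observations indicate that these hybrids show only simulans Vasa until after stage 3. The class's polyclonal stains germaria of both parents, however, so it will reveal germ cells making either protein.

Question 2. How should the class interpret the unlabeled germaria?

Answer. They should score them as lacking germ cells, in the usual way, after focusing through each one. Their antibody is appropriate and their exposure suits the hybrid tissue, so there is no reason to change reagents or adjust the counts. Severe depletion really does occur in these females.

Question 3. What belongs in the report?

Answer. They should divide the number of germaria with labeled cells by the number examined, then subtract from one to obtain the empty fraction. They should identify the polyclonal and say that the figure describes developed ovaries only, since rudimentary ones were not scored.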